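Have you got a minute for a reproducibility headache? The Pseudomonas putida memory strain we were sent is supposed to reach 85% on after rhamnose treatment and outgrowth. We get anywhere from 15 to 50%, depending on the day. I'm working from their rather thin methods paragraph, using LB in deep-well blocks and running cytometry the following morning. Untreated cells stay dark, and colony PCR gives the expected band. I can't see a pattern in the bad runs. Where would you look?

I'd look first at the state of the cells when the rhamnose goes in, and then at aeration. Dark controls and the right band suggest that the construct is present and isn't leaking, while swings between days usually come from the culture.

Switching can depend strongly on growth phase, and LB changes quickly as cells use it up. Dilute a fresh overnight 1:100, grow at 30°C and induce at a fixed OD, starting with 0.3. P. putida also needs plenty of oxygen, so use no more than 0.5 mL per 2 mL square well, a breathable seal and about 900 rpm on a short-throw shaker.

Next is marginal induction, which magnifies every other difference. Check that you have L-rhamnose, make a fresh filter-sterilized stock, and try 1, 5 and 10 mM for both four hours and overnight. If the circuit is a toggle and your treatment is brief, a dose that works overnight may be too low to flip it in time. In that case, also try five and ten times your usual dose at your usual pulse length, checking that growth is unaffected. Then consider a mixed stock, since colony PCR won't reveal point mutations or plasmid loss in part of the population. Restreak from the original vial and maintain any selection.

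One experiment will separate most of this. Take three colonies and induce each at OD 0.3 and from stationary phase, in both a block and a baffled flask, with the dose series in the block. Better flasks implicate oxygen, a difference between starting cultures implicates growth phase, and one consistently poor colony implicates the stock.

Check the readout on those samples too. Overnight cells can be dim or clumped, and debris in the gate counts as off. Dilute into fresh medium without rhamnose for three hours, then measure again alongside a buffer blank. If the percentage rises, you were probably undercounting switched cells.

If nothing approaches 85%, sequence the whole circuit and ask the senders for a fresh stock, their exact medium, rhamnose concentration, timing and gating. Meanwhile, freeze a fully switched colony as a positive control for every run.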